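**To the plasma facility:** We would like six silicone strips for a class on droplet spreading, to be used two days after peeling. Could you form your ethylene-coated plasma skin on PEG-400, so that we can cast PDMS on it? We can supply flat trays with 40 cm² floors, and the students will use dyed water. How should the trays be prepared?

**Reply:** The usual concern with treated silicone is that it turns hydrophobic again, but this surface wets strongly for at least a week and you need only two days.

I would pay more attention to casting onto a crust that rests on liquid. A frail crust with folds in it is probably held up wherever those folds meet the container. Raise the level and it loses those props.

In your trays, PEG deeper than about 50 μm should be expected to leave a skin that fails to close or to survive the PDMS. The students' drops would sit as beads on bare silicone, and might wrongly be taken as evidence of rapid ageing.

Please plan on a layer just 20–30 μm deep, which we can prepare together here. We will activate each tray in Ar/O2 plasma, weigh it, and flood it with 4 g of PEG. It then drains under vacuum with its open side tilted downward at about 35°. An hour is our starting point, but trays may drain differently from round dishes, so the balance will decide. We will form the skin once the remaining PEG weighs about 90–135 mg.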